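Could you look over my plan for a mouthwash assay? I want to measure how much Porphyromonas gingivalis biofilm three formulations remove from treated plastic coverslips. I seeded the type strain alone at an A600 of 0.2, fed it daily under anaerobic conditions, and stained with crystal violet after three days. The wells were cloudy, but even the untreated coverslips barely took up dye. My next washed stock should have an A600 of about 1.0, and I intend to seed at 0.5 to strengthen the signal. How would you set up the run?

Cloudy wells and pale coverslips arise when bacteria are plentiful in the liquid but few stay attached through rinsing. With P. gingivalis alone on plastic, heavy seeding can reduce or even prevent biofilm formation. Going to 0.5 could therefore make matters worse, and I would drop to an A600 of 0.01.

1. Pre-reduce brain heart infusion with hemin and menadione for at least 48 hours.
2. Wash a 48-hour anaerobic culture once in PBS, resuspend it in that medium, and read its A600.
3. Calculate the stock volume as 0.01 × final volume ÷ stock A600. If your stock reads 1.0, mix 0.40 mL with 39.6 mL of medium and dispense it over the coverslips.
4. Incubate anaerobically for 72 hours, exchanging about three-quarters of the medium each day. This small inoculum establishes well despite the feeding.
5. Rinse once, gently, in PBS before applying the mouthwashes.

The evidence for the density effect is an unquantified observation from one laboratory, so there is no known cutoff. Nutrient exhaustion and loose layers that wash off are possible explanations, but neither is established.

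Before testing formulations, therefore, seed at 0.003, 0.01, 0.03, 0.1 and 0.3 from each of three independent cultures. Choose the density by the crystal violet retained after rinsing, subtracting the value for a coverslip kept in medium alone. Cross-check with species-specific qPCR, bearing in mind that dead cells and extracellular DNA contribute to its count.

If coverslips are still bare in cloudy wells, try fewer cells before more. If they are bare in clear wells, growth has probably failed, so check viability and anaerobiosis. Repeat the density series whenever you change strain, medium, surface or duration, and set the inoculum afresh if you extend the assay to other species or mixed plaque.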